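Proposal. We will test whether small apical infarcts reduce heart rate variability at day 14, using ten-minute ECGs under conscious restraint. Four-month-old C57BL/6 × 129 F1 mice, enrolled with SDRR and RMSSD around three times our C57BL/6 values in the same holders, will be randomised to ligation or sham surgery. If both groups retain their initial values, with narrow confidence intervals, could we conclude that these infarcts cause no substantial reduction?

Review. An unchanged reading is uninformative when it had nowhere lower to go. That can happen in restrained C57BL/6 mice, where variability is so slight, probably from sympathetic predominance, that even large infarcts may not register. Hybrids can start three to four times higher and lose 60–80% after large infarcts, which only about half survive.

This pattern isn't found uniformly across laboratories, so baselines need checking locally, and your enrolment criterion already does that. Your animals would demonstrably have room to fall under the actual recording conditions. Read the result in the ordinary way: report no substantial reduction at day 14, and state the largest decrease compatible with the confidence interval.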